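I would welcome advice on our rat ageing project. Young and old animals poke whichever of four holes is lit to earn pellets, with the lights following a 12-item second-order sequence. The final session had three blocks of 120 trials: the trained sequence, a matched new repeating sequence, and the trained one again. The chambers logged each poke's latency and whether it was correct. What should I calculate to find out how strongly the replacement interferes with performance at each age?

Latencies like these arise from movement speed combined with expectation. A trained animal can prepare for the next hole, and replacing the sequence makes that preparation less useful. But expectations keep changing while you measure them. People begin adjusting to a repeating replacement within two or three cycles and take similarly long to settle back. If rats do likewise, your middle block contains partly adapted responses and your last contains partly recovered ones. Subtracting the flanking blocks then underestimates interference, perhaps unequally by age.

1. Set the windows before inspecting results. Use trials 3–26 as early, because the first two targets cannot be predicted, and trials 97–120 as late.
2. Find every rat's median correct latency for each of the thirty cycles, and plot the curves by age.
3. Calculate initial cost = early median in block 2 − late median in block 1. If trained blocks show warm-up or rest effects, substitute block 1's early median. This is your main outcome.
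4. Calculate adaptation = (early − late in block 2) − (early − late in block 1). The second term allows for ordinary drift within a block.
5. Report recovery separately, as each return cycle's median minus the trained baseline. If you need block 3 to correct for drift, such as slowing with satiety, drop its first 36 trials.
6. Calculate the whole-block cost against a comparable baseline. The amount by which it falls below the initial cost estimates the dilution. If block 2's curve is flat, favour the whole-block value for its precision.
7. Check split-half reliability before ranking individual rats.

The timing rests on a little human gaze evidence, so let your curves show whether it suits rats. Speeding up in block 2 may mean dropping old expectations without learning new ones. Nor is initial cost pure sequence knowledge, since a change can slow responses whatever was anticipated. Distinguishing these possibilities requires recording predictions, such as which hole a rat approaches before it lights.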